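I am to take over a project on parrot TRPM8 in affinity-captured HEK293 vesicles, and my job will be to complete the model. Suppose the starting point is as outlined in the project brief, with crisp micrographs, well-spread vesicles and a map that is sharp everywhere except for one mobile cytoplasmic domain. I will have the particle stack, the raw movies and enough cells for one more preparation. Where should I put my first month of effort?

My first thought is whether to purify further. Avian TRPM8 vesicles frozen after affinity capture alone are known for poor signal-to-noise, and collecting the void peak from a size exclusion column greatly improves contrast and distribution. If I were facing murky images, I would start there.

But the micrographs in this case are crisp, and most of the map is sharp. The particles evidently carry enough signal to align. What is missing is confined to one domain that moves, and averaging its different positions smears its density. A sizing column cannot sort vesicles by the conformation of the channels in them, so I would spend my remaining cells and get the same blurred domain back.

That makes this an ordinary flexibility problem. I will mask the domain, run focused three-dimensional classification on the existing stack, and refine any well-populated classes separately. I will save the cells for stabilizing a single state, perhaps with a ligand, in case the classes do not separate. The first month goes to classification.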